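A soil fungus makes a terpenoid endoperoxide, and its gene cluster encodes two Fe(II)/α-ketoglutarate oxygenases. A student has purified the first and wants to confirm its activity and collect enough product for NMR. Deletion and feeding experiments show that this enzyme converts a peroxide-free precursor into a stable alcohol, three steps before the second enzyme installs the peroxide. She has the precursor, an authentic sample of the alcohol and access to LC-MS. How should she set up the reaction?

Iron supplementation needs care when an enzyme is suspected of making an endoperoxide. Free Fe(II), kept reduced by ascorbate, can cleave the O–O bond and leave an isomer with exactly the expected mass. Such enzymes are first assayed with only their copurified metal, with added iron confined to a parallel reaction.

Here, however, the peroxide enters the pathway three steps later. Neither the substrate nor the product has an O–O bond for iron to cleave. The ordinary supplemented assay is appropriate, and it will refill active sites that lost their metal during purification.

1. Combine 50 mM Tris-HCl at pH 7.5, 250 µM precursor, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM freshly dissolved FeSO₄.
2. Start the reaction with about 10 µM enzyme. Incubate at 30 °C for 2.5 hours with access to air, taking earlier samples to follow conversion.
3. Run one control without enzyme and another without α-ketoglutarate. Test metal dependence in a third by replacing the iron with 1 mM EDTA, remembering that tightly bound iron may resist chelation.
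4. Stop each sample with an equal volume of cold methanol, and centrifuge to remove the protein.
5. Look for a gain of 15.995 Da by LC-MS. Compare the retention time and fragmentation of that peak with those of the authentic alcohol, and confirm the match by coinjection.
6. Scale up the supplemented reaction, purify the product and establish the position of the hydroxyl group by NMR.

A product that matches the standard and requires both enzyme and α-ketoglutarate confirms the proposed hydroxylation. The choice of assay depends on the compounds in the tube, so the student need only withhold iron when she reaches the second oxygenase.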